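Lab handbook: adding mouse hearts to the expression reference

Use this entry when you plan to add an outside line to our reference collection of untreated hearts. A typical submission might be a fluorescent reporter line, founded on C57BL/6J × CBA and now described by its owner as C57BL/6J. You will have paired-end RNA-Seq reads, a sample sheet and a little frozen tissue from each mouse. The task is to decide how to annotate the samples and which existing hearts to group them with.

1. Establish Nnt genotype before copying the owner's strain label. C57BL/6J lacks part of this mitochondrial redox gene, but in Jackson-derived K18-hACE2 mice, another line with mixed founders, whole cohorts can express the missing portion. Accept the deletion untested only if both parents are verified deletion homozygotes or the line was made and kept on verified C57BL/6J.

2. Extract exons 2 and 9 from a full-length Nnt transcript. Exon 2 is retained in both alleles and shows that the gene is being sampled. Exon 9 is absent from the deleted allele.

3. Search each mouse's reads for exact 31-base matches to each exon, using BBDuk or a similar tool. Count a pair once if either mate matches, since both mates come from one fragment.

4. Read the counts together. Clear support for both exons indicates an intact allele, while ample exon 2 without exon 9 indicates homozygous deletion.

5. Test every zero, because shallow data can miss a carrier. Multiply that mouse's exon 2 count by the exon 9 to exon 2 ratio in similarly prepared carriers, then halve it to allow for a heterozygote. As a rule of thumb, trust the zero when this comfortably exceeds five. Otherwise, use DNA.

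6. Confirm any exon 9 signal in the frozen tissue, using a PCR that distinguishes both alleles and known controls for each. DNA settles zygosity and shows whether a few reads were merely contamination. Type every mouse if the allele is segregating.

7. Tabulate genotype by source and group, and keep the founder history in the annotation, since matching Nnt does not match other loci.

8. Where genotype varies independently of source and group, add the hearts with genotype as a covariate. Where it tracks either one, record the confounding and file them as a separate set.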